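In HEK293 cells, disabling the VHL-binding arm of the degrader AB3067 by flipping one stereocenter makes it destroy its target, BRD4, more potently. Yet deleting VHL weakens the unchanged compound by tens of times and halves its maximal rate. AB3067 recruits two ligases, VHL and CRBN, that tag proteins for destruction. The flipped compound, a cis-hydroxyproline epimer, is the usual control for VHL binding. Comparing it with the parent compound would wrongly suggest that VHL contributes nothing.

The epimer's advantage persists without VHL. It binds CRBN better than the parent in live cells but similarly in lysed ones, so the likely explanation is that more of it enters or accumulates in cells. It could also form a more productive complex with CRBN and BRD4.

To measure a ligase's contribution, keep the molecule fixed and remove the ligase. Test the parent in matched wild-type, VHL-knockout and CRBN-knockout cells, using threefold dilutions from 5 pM to 3 µM, and compare degradation potency and rate over 24 hours. This reveals the contribution that the epimer comparison misses entirely. Clonal differences can distort the shift, so confirm it by restoring the ligase if you can.

Without knockouts, a workable recipe from related degraders is to pretreat with 20 µM VH298 to block VHL or 20 µM pomalidomide to block CRBN. Whether this matches a knockout isn't established, so confirm the blockade with a single-ligase degrader.

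The epimer also inhibits growth somewhat more potently than the parent in wild-type and VHL-knockout RKO cells, but not when CRBN or both ligases are deleted. Disabling the CRBN arm by N-methylation gives no potency gain in HEK293 cells. That analog is weaker even in CRBN knockouts, so it is also an imperfect match. Whether other dual-ligase degraders or targets show such mismatches isn't established, so check each new pair and cell line.

The usual controls remain right for asking whether degradation needs ligase binding at all. An epimer suits a VHL-only degrader because no second arm can mask the loss, and an analog with both arms disabled serves as a non-degrading control.

Before using an epimer to size VHL's contribution, run parent and epimer degradation curves side by side in VHL knockouts, where both can use only CRBN, with wild-type cells alongside. If the knockout curves overlay, the pair is matched there and the wild-type comparison is reasonable. If they differ, a workable way to seek the reason is to compare their CRBN binding in live and lysed cells. Whatever that shows, set the epimer comparison aside and report the parent's shift between wild-type and knockout cells.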